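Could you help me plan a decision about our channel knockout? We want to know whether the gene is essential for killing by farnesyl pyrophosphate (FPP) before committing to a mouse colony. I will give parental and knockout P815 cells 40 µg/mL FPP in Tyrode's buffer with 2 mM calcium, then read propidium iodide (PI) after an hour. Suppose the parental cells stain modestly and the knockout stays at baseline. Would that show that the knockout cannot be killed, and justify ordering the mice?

It would suggest lower sensitivity, but would not show that the gene is essential. Your dose is below the 60–120 µg/mL that gives clear killing in Tyrode's, so a small shift in threshold could look like complete resistance. In plain saline with calcium added last, P815 cells respond from about 10 µg/mL. Challenge both lines that way before deciding.

1. Give each line two washes in calcium-free PBS. Seed 100,000 cells per well in 80 µL of calcium-free saline plus PI. Limit KCl to 0–5 mM, because high potassium delays or blocks death and could mimic protection.
2. Reserve wells for FPP without calcium and calcium without FPP. Killing needs both, so these help expose a clone that simply tolerates saline badly. As a reference for protection, pretreat parental wells for 20–30 minutes with 100 µM triphenylphosphine oxide.
3. Deliver FPP in 20 µL saline, making 0, 6, 9, 12, 18, 30 and 60 µg/mL.
4. Start the reaction 10 minutes later with CaCl₂ to 2 mM. Record the whole PI time course for about an hour, and note any precipitate.
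5. On the same plate, titrate both lines in calcium-first saline and in Tyrode's. Use equal final calcium, and count time from when FPP and calcium are both present.

That last step matters because the apparent saving, roughly three- to sixfold, rests on separate titrations. It may reflect less precipitation, or sensitisation by saline that lacks magnesium, glucose and pH buffering. For follow-up work, retain the delay if it performs best in parental cells, use calcium-first saline if the salines share the lead, and otherwise retain Tyrode's.

If the knockout shows FPP-dependent death in any format, conclude that the gene is not essential, though it may affect sensitivity. If it survives well above the parental killing dose, confirm that restoring the gene restores death, and then order the mice.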